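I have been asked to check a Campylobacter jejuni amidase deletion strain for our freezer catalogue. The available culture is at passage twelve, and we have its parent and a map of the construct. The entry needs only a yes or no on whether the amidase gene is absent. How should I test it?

Twelve passages make me pause, because impaired cells can adapt during propagation and cease to resemble the original isolate. This kind of mutant can lose much of its growth and chaining defect in about five passages, for unknown reasons and with no suppressor detectable by sequencing. A claim about severity would therefore require fresh isolates compared with their descendants.

But that recovery can mislead me only if my answer rests on how the cells behave. The catalogue asks about a stretch of DNA, and growing better does not restore a deleted gene.

I will use the existing culture and run PCR across the locus and within the gene, alongside the parent and a no-template control. The predicted deletion product, with an internal product only from the parent, will earn a yes.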